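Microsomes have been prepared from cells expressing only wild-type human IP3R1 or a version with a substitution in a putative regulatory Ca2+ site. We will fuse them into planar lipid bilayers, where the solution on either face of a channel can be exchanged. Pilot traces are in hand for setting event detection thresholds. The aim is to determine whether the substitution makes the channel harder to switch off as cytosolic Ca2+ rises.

Bilayer data arise when a vesicle delivers a channel into an artificial membrane and its openings are recorded as current steps. The chamber solution replaces the cytosol, so our recipe sets the free ATP that tunes Ca2+ sensitivity. Adding 5 mM Na-ATP without Mg2+ is an appealing way to encourage openings, but it far exceeds the EC50 of about 150 µM. A mutant with impaired inhibition may then switch off normally, and altering IP3 will not bring out the difference. The first step below therefore matters most.

1. Compare genotypes primarily with 100 µM Na-ATP and 1 µM IP3 on the cytosolic face, without Mg2+. Expect a similar peak open probability (Po), reached at higher Ca2+.
2. Buffer Ca2+ with a suitable chelator. Calculate and measure its free concentration for every solution, since ATP binds Ca2+ but contributes little buffering at 100 µM.
3. Record at 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. Go higher if wild type has not turned off, and devote most bilayers to its falling limb.
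4. Run the series at 5 mM ATP as a second condition, then confirm any genotype difference with 10 µM IP3.
5. Calculate Po as the fraction of time open in single-channel bilayers. Fit activation and inhibition independently using Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). Here A1 and A2 are the plateaus, K is the half-maximal concentration and p is the slope.
6. Conclude that inhibition is selectively weakened if the mutant activates normally but retains higher Po on the falling limb, even if this appears only in low ATP.
7. Check that the mutant remains closed without IP3. In intact cells with matched expression, look for greater agonist sensitivity, spontaneous puffs and slower puff decay. If only the cells differ, revisit the chamber solutions before rejecting the site.

The supporting evidence is thin and concerns one site in type 1 homotetramers. Step 4 will show whether the same ATP dependence holds for our mutant in bilayers.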